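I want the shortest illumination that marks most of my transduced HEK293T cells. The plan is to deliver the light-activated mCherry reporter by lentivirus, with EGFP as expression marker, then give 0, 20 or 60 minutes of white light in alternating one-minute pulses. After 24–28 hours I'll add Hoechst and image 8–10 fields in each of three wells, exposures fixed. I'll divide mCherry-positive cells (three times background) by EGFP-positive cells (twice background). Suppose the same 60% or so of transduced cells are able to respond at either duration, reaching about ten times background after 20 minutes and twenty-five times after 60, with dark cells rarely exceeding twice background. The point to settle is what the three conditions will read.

I'm comparing fractions of cells above a threshold, so I need to ask what extra light changes once a cell has crossed it. Responders reach about ten times background after 20 minutes and twenty-five times after 60. Both are well above the threefold cutoff, and the same cells respond, so the extra brightness adds almost nothing to the count. For 20 minutes to read much lower, many responders would have to fall below a third of their typical signal. A dim tail might cost a few points, but nothing here suggests more.

Does the denominator behave equally across conditions? Longer illumination could bleach EGFP or stress cells, shrinking the green count and inflating the ratio. But ordinary white light bleaches weakly, and 24–28 hours allows fresh EGFP to accumulate. Substantial toxicity also fits poorly with the stronger response at 60 minutes, and the Hoechst counts would reveal cell loss.

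The channels also use different cutoffs, so a weakly transduced cell could count as red without counting as green. That error needn't cancel, since it could grow with mCherry brightness. However, it would take a sizeable population below the permissive EGFP cutoff yet above the mCherry one, and weak expressers will tend to be dim in both.

I expect near 0% in the dark, about 60% after 20 minutes and about 60% after 60 minutes, with the last group roughly 2.5 times brighter. I would choose 20 minutes as the shortest tested exposure that marks most transduced cells. Something shorter might also work, but these conditions won't locate that minimum.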